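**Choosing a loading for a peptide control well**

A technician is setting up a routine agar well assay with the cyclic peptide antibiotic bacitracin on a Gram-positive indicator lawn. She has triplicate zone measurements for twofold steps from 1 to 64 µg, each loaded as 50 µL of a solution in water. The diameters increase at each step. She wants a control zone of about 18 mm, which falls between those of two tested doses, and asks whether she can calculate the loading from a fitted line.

Yes, use the standard fit. Extra care is needed with hydrophobic peptides delivered from organic solvent, whose zones can sometimes peak and then disappear at higher loadings. This bacitracin is dissolved in water, in which it is freely soluble, and its zones grow across the entire series. There is no reason to search for an upper limit of activity before interpolating.

Calculate each zone's width as w = (zone diameter − well diameter) / 2. Fit w² = a + b × log₁₀(dose), and check that the residuals show no obvious curvature. Convert the desired 18 mm diameter to a width in the same way, then calculate the loading as dose = 10^((w² − a) / b).

Prepare that amount in the same 50 µL volume and confirm the diameter on the next routine plate. Keep agar depth, inoculum density and incubation conditions as they were for the calibration, because each affects zone size. Use the line only between 1 and 64 µg, and recalibrate if the medium or indicator strain changes.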